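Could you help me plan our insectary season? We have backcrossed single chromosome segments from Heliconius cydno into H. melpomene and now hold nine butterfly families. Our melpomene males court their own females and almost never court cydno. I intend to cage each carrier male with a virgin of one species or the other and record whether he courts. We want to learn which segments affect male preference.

Rear F1 females as well. A segment could shift preference while other cues still prevent courtship of pure cydno, leaving every family at zero.

Begin by offering all three female types to noncarriers and a few families. If cydno females attract appreciable courtship, keep your plan. Otherwise use F1 females, provided they show the cydno cue of interest and are courted occasionally but less than melpomene. Verify that cydno males reverse this order. These checks matter because the approach rests on limited work in flies.

Assign half of each family's carriers to F1 females and half to melpomene, with a fixed observation time. Calculate the proportion courting F1 minus the proportion courting melpomene. Test each family by Fisher's exact test, apply Holm correction, and look for positive differences.

Use the other carrier families as your reference. Foreign segments may lower courtship generally, which can resemble altered preference beside noncarriers.

Finally, retest hits on melpomene females given the suspected cue or a sham treatment. A negative family does not rule out its segment.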